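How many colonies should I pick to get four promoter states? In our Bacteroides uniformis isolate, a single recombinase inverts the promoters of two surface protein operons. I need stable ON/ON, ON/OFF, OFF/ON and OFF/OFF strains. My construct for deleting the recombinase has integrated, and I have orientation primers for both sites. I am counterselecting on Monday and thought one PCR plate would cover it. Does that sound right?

Picking many deletants is customary, but deletion only freezes existing orientations, so colonies from your integrant will probably share its dominant state. A combination present at 1% takes about 300 independent clones to find with 95% probability.

Keep one confirmed deletant and give it the recombinase on a replicating plasmid, which can remove the native bias. Once PCR shows both orientations well represented at each site, passage without antibiotic and type colonies that have lost the plasmid. Each is locked again. This rests on one recombinase, so use your first batch to check the frequencies.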